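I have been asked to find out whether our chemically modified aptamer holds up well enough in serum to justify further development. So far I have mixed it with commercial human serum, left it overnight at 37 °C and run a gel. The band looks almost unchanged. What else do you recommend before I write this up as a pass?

An unchanged band can arise from a resistant aptamer or from serum with weak nuclease activity. Human sera can give half-lives more than tenfold apart, so your gel cannot separate those explanations.

Get three or more independent human sera that have not been heat-inactivated, and leave them unmixed. Choose a clinically validated reference, such as pegaptanib's oligonucleotide, matching your PEG status and ideally your end protection. Use it to identify the harshest serum, where hidden weaknesses will show.

Incubate the two molecules under identical conditions in every serum at 37 °C. Collect a prequenched zero and a series from 5 minutes to 24 hours. Quantify intact material by denaturing PAGE, fit exp(−kt), and take 0.693/k as the half-life. Should both stay intact, look for harsher serum.

Call it a pass if yours at least ties the reference in reactive serum, lasts long enough in ordinary sera, and retains binding. Support for this criterion is limited, so confirm narrow margins independently, and make no claim about persistence in the body.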